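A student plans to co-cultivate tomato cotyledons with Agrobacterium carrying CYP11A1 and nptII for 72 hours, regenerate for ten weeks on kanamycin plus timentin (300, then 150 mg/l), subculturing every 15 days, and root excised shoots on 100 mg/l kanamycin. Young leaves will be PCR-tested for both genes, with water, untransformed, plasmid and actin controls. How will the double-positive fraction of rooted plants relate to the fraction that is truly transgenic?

PCR detects the two genes whether they sit in a plant chromosome or in surviving Agrobacterium. Timentin does not always eradicate the bacteria, and none of the listed controls distinguishes these sources.

To inflate the count, however, a plant must both root without being transgenic and carry detectable bacteria in its young leaves. Tomato rooting is very sensitive to kanamycin, so 100 mg/l removes most escapes, and resident bacteria are unlikely to protect them. Ten weeks of timentin, repeated transfers, shoot excision and sampling of new growth also reduce carryover. As a rough illustration, if 10% of rooted plants were escapes and a fifth of those carried detectable bacteria, the overestimate would be two percentage points. A large error requires both selection and bacterial suppression to perform poorly.

In the other direction, a chimeric shoot or truncated T-DNA can leave a transformed plant without both bands, but these should be a minority.

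The double-positive fraction should therefore closely approximate the truly transgenic fraction, and both will probably be high. A virulence-gene PCR is a cheap confirmation for the individual lines taken forward, but is unlikely to change the overall figure much.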